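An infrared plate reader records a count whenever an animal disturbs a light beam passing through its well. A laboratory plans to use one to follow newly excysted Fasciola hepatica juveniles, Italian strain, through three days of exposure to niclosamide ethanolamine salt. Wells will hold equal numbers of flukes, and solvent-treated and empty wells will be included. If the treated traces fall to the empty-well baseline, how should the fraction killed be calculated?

Most people would first try 1 − S/S₀, where S and S₀ are background-subtracted counts from treated and solvent wells. Consider how those counts arise.

For N flukes, approximately S = N(1 − d)a, where d is the dead fraction and a is the mean activity per survivor. With healthy controls, S₀ = Na₀, so:

S/S₀ = (1 − d)(a/a₀).

The first formula therefore equals d only when survivors move normally. If a = 0, every value of d gives the same flat trace. In cultured Italian-strain juveniles, this salt stops all movement while most still stain alive at three days, although their eventual fate is unsettled.

Measure d independently. Immediately after recording, wash the same flukes three times in 37°C phosphate-buffered saline. Add fluorescein diacetate (0.5 µg/mL) and propidium iodide (4 µg/mL) in 60 µL per well, incubate for 20 minutes at 37°C in darkness, and image. Solvent controls must fluoresce green and killed controls red.

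Then d = red-only ÷ (red-only + green-only), with ambiguous flukes listed separately. Report 1 − S/S₀ as motility inhibition, and claim killing only where d exceeds the solvent value across replicates.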